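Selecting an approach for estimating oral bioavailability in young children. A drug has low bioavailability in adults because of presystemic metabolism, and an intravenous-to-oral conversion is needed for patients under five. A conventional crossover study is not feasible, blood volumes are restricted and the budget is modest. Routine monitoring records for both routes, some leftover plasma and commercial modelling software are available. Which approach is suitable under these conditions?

Use population pharmacokinetic modelling of the monitoring records, fitting both routes together to estimate bioavailability without extra blood draws.

1. Confirm dose times, sample times and formulations, prioritising children who received both routes.
2. Include allometric weight scaling, maturation and interacting drugs. Allow for illness, since intravenous treatment often coincides with being sicker.
3. Assay leftover plasma with known timing and stability to fill gaps. If records are mostly troughs, borrow absorption and volume priors from the literature.
4. Check precision by bootstrap, divide the intravenous dose by bioavailability to obtain the oral dose, and monitor after switching.

PBPK is the fallback if records are too sparse, although intestinal maturation is uncertain. An intravenous microtracer given during oral treatment is more direct, but usually needs a larger budget.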